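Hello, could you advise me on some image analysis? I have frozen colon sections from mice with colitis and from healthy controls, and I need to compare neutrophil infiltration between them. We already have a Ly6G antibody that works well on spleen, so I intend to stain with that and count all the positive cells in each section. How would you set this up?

Change the panel first. Distal mouse colonocytes express Ly6G strongly even when healthy, while proximal epithelium shows little or none, so your total would mix epithelium with neutrophils. Subtracting control counts cannot fix this, because colitis can expand or destroy those colonocytes.

Stain for neutrophil elastase, EpCAM and DAPI at a consistent distance from the anus. Mark the epithelial cells first, then count only cells with elastase and without EpCAM, resolving overlaps by eye. This procedure has not been benchmarked, so confirm lobed or ring-shaped nuclei and near-zero counts in healthy distal tissue.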